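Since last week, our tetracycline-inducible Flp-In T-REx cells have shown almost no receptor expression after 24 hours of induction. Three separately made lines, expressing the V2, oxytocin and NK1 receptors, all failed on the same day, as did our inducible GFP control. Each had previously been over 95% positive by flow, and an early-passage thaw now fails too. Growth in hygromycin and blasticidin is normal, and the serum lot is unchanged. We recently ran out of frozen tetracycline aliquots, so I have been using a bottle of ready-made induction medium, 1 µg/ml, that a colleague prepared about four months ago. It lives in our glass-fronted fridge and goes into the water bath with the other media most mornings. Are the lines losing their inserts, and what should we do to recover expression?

Your tetracycline has almost certainly degraded after four months of light and repeated warming. Four lines would not lose their inserts together, and the early thaw failing also points to the medium.

1. Discard the bottle. Dissolve tetracycline hydrochloride at 1 mg/ml in water, filter, and freeze single-use aliquots in the dark at −20°C.
2. Treat the GFP line and one receptor line with 1 µg/ml, added just before use, alongside uninduced controls. Expect normal expression by flow at 24 hours.
3. If you have no powder, borrow doxycycline, which is more stable, and use 0.1 to 1 µg/ml.

Should both still fail, try an independent stock and check GFP under a microscope to exclude a cytometer problem. There is no reason to remake the lines.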